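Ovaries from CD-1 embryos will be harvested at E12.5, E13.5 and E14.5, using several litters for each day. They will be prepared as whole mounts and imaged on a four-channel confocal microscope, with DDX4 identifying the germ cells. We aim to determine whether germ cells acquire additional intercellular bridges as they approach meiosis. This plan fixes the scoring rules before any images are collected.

**Imaging.** The remaining channels will show RacGAP, TEX14 and cell membranes, with z-spacing of 0.5 µm or finer.

**Bridge definition.** A scorer without access to the TEX14 channel will accept any RacGAP ring, or edge-on bar, confirmed in three dimensions to connect two germ cells. We will not demand double labeling, because TEX14 arrives after a bridge has formed. Its coverage is expected to climb from around half to around nine tenths across these ages, enough to nearly double a count with no added connections.

**Maturation.** A second pass will grade TEX14 on each accepted bridge as absent, partial or complete. Both latter grades count as positive.

**Endpoints.** Each ovary will yield bridges (B), TEX14-positive bridges (T) and germ cells (N) from one volume. Only an increase in B/N will support bridge gain. An increase in T/B will indicate maturation.

**Checks and limits.** The expected coverage has a narrow evidence base, so we will rely on our measured T/B. Frequent TEX14 bridges lacking RacGAP will prompt a staining review. Fixed images cannot establish that every RacGAP-only ring is open or lasting.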